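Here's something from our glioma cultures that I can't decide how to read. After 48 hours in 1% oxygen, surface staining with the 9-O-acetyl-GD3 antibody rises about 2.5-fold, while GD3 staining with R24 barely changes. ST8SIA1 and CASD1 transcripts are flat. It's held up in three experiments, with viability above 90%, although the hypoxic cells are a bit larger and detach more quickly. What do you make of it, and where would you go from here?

My best bet is a real change in acetylation, turnover or surface exposure. None needs new ST8SIA1 or CASD1 transcript, and a small acetylated pool could rise 2.5-fold without denting GD3. These antibodies can also bind glycoproteins, which might contribute in your cultures. Slightly larger cells shouldn't raise one stain so selectively.

First exclude a harvesting effect, since faster detachment may mean less enzyme exposure and more surviving protein epitopes. Harvest both identically, ideally without protease, stain cold, and include an isotype and a mild alkali or 9-O-acetylesterase control, which should erase acetyl-dependent signal on lipid and protein alike.

Then measure both lipids by LC-MS or TLC overlay, normalized to protein and avoiding alkaline steps. If acetylated GD3 rises, look at SIAE activity and the acetyl-CoA transporter SLC33A1. If it's flat, compare surface and permeabilized staining to look for redistribution, and blot lysates with the same antibody for bands that strengthen in hypoxia.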